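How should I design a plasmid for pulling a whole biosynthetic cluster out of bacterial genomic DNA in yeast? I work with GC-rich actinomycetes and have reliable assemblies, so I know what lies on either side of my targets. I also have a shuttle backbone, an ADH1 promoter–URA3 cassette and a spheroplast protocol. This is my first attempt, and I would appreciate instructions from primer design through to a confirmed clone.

The most useful decision is to put long homology arms outside the cassette:

backbone – left arm – ADH1 promoter – cut site – URA3 – right arm – backbone

Many protocols put 50 bp hooks between promoter and gene, where only about 130 bp will fit. Those are cheap and can work, but some targets give no clones. Long arms alone mostly give empty vector. With the order above, end joining restores URA3 and the cell dies on 5-FOA, while recombination at both arms exchanges the cassette for the cluster. The arms need not be at the cut ends.

1. Set boundaries that retain the full upstream regions of the outermost genes. Clipping an activator's promoter can silence the cluster.
2. Choose a genomic digest that leaves the target in one piece, and amplify about 1 kb at each boundary from within that fragment.
3. Reduce the space between promoter and URA3 to a short linker, deleting any stuffer by overlap PCR. Give it a site, such as PmeI, found in neither the arms nor the backbone.
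4. Remove any old cassette from the backbone. Join the parts by overlap assembly, preserving the genomic order and orientation of the arms.
5. Cut at the linker and transform ura3 yeast spheroplasts with 0.1–0.2 µg vector plus 2–4 µg digested genomic DNA. Select for the backbone's yeast marker with 1 mg/ml 5-FOA in the medium.
6. Test colonies by PCR at each end and in the middle of the cluster, however few appear. Recover the positive plasmids and confirm them by digestion.

If you mainly find empty vectors, check that yeast carrying the uncut construct is sensitive to 5-FOA. Experience with this design is narrow, and the benefit of arm length has not been separated from that of position, so let your own screen tell you the success rate.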